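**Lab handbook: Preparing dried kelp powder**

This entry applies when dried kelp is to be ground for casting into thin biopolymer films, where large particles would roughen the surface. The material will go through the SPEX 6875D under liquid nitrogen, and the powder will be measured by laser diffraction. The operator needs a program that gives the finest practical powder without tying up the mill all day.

1. Settle the rate before the time. Dried ginseng in this mill is roughly twice as coarse at the maximum 15 cycles per second (CPS) as at 10, and prolonged grinding fails to compensate. Kelp's best rate has to be measured.
2. Weigh at least eight equal loads from one batch, so that starting material does not confuse the comparison.
3. Run 8, 10, 12 and 15 CPS at least twice each, for four 3-minute cycles. Mix the order to keep drift from favoring one rate. Precooling for 5 minutes, with 1 minute between cycles, is a workable schedule.
4. Size all powders identically. Calculate D[3,2] = 1/Σ(vᵢ/dᵢ), with vᵢ the volume fraction at diameter dᵢ. Compare 90th-percentile diameters too, because a small mean can hide coarse pieces.
5. Adopt the finest rate only if it improves on your usual one by more than the repeats differ, since a smaller gain may be noise. Otherwise, keep the usual rate.
6. Vary the duration at that rate, and save the shortest program beyond which size no longer drops.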